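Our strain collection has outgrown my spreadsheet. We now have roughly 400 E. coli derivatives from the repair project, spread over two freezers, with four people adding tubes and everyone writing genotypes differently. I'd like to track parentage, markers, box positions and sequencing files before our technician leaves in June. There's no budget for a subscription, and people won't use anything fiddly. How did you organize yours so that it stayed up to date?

I don't have a collection of my own, but for 400 strains I'd use one shared Google Sheet, or your institution's online Excel, with a short entry form. What keeps it current is the rule that no tube enters a freezer without a number from the register.

Give each strain a permanent ID, such as RP0001, and record parent ID, change made, full genotype, plasmids, markers, maker, date, freezer, box, position and verification status. Keep old names in an alias column so existing tubes needn't be relabeled. Use dropdowns for markers and locations, and have people enter just the parent and the change, leaving one curator to write genotypes in standard Demerec style. Link each row to a sequencing folder named by ID, all under a lab-owned account.

Start registering new strains now, then have the technician and their successor as curator audit a box or two weekly on dry ice. Capture undocumented parentage first, since that knowledge leaves in June. Duplicate key strains in the other freezer with minimal passaging, especially mutators such as mutS.

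After that, spend ten minutes a week reviewing entries, export a monthly backup, and put a QR code for the form on each freezer. If you later need linked plasmid maps, Benchling's free academic plan is worth a look, while eLabFTW is good if your institution already hosts it.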